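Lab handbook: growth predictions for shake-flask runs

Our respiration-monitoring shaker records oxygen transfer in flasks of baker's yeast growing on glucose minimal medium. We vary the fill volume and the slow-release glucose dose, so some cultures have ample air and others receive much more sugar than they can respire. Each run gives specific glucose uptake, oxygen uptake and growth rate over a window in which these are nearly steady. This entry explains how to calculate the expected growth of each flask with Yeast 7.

Set reaction r_1117 to bounds (0, 0) for every flask, in addition to constraining both uptakes. This mitochondrial aspartate transport reaction lacks known literature support and permits a loop that inflates growth at high glucose-to-oxygen ratios, probably by supplying energy without respiration.

1. Fix r_1714 (glucose) and r_1992 (oxygen) at the measured rates, entered as negative numbers. Glucose alone would miss the shift to fermentation.
2. Maximize growth with and without the block, then plot predicted minus measured growth against the uptake ratio. Oxygen-starved flasks should improve, while well-aerated ones should barely move.
3. If an excess persists, hold the worst flask's growth at its optimum and minimize total absolute flux. This clears idle cycles, so surviving loops with fluxes far above glucose uptake probably support growth. Inspect large exchanges too.
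4. Compare each loop reaction with its protein's documented function. Block unsupported ones singly and rerun all flasks, so that each effect can be attributed.
5. Adjust ATP maintenance last, because it cannot repair a network error. Inspect slope and residuals, since correlation ignores scale.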